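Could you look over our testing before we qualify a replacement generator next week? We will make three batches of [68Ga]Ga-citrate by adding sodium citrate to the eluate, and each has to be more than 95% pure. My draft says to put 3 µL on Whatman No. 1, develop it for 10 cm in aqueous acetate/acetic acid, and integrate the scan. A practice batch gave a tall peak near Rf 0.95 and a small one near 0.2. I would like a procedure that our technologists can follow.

The most important edit is to replace Whatman No. 1 with iTLC-SG. Your small peak may represent only part of the free gallium, because on paper in acetate another part can travel to Rf 0.95, directly beneath the product. No choice of window separates them.

The overstatement equals the free gallium percentage times the fraction that travels. That fraction is not established, so you cannot correct the practice scan. If it were half, a failing batch at 92% would appear to pass at 96%.

Give your technologists these instructions.

1. Make the mobile phase from 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water.
2. Run the new generator's eluate on one iTLC-SG strip and product on another. Look for free gallium near Rf 0.1 and citrate near 0.9. Accept the system only if the eluate has a single peak and leaves the product zone clear. The evidence is limited and other laboratories' results are mixed, so do this before testing any batch.
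3. Keep the 3 µL spot and 10 cm run for both controls and samples.
4. Place the dividing line on the baseline between the control peaks, at about 0.5.
5. Correct for background and decay, then calculate purity (%) = 100 × product counts / whole-strip counts.
6. Develop a second iTLC-SG strip in acid-citrate-dextrose solution A, and calculate colloid (%) = 100 × origin counts / whole-strip counts. Free gallium joins the product at the front here, so this strip measures only colloid. Record it without deducting it, since the acetate origin should already contain it.

Should the acetate controls fail, try methanol/acetic acid (9:1) on iTLC-SG and run them again. If your qualification includes spiking product with eluate, bear in mind that spare citrate may bind the added gallium, so low recovery need not mean that the separation is poor.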